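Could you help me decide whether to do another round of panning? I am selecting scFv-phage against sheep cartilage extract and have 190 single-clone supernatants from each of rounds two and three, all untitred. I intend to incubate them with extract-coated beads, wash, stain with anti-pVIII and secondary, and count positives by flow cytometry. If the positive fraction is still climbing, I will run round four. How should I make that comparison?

Each bead's fluorescence comes from phage held by their scFv and from phage that simply stuck, and the second group grows with titre. With your early wash, better phage production in one round could therefore pass for enrichment.

Fix that before comparing fractions. After overnight binding, put mouse anti-pVIII at 1 µg/mL directly into the beads and supernatant. Shake for an hour at room temperature, then pellet, wash once in PBS and apply secondary at about 4 µg/mL. The unbound phage probably capture surplus antibody, which can flatten background while leaving binders visible.

This has limited backing, so begin by running phage without scFv through both workflows across your expected titres, and choose the steadier baseline. Include a known binder, if you have one, to check for dimming.

Process both rounds together, calling a clone provisionally positive when its geometric mean is at least double the control average. That line is arbitrary, so titre and sequence the hits and test them on cartilage sections. Base round four on whether distinct, confirmed binders are still being gained.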